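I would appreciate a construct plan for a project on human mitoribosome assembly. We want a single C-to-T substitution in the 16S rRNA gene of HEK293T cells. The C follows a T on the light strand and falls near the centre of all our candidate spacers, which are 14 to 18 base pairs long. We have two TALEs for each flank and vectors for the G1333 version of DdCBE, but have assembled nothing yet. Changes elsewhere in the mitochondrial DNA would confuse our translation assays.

Attach the C-terminal deaminase half to your heavy-strand TALEs and the N-terminal half to your light-strand TALEs. With this split, a central cytosine is generally edited best when G1333-C is on the TALE recognizing the strand opposite it. Placing that half on the target's own strand seems natural, but could leave every pairing looking weak.

Build one pair both ways first, because support for this rule comes from mouse cells and is thinnest for light-strand targets. Sequence sorted cells a week after transfection. Then try all four TALE combinations in the winning orientation, with whole mitochondrial genome sequencing, and mark down any that produce off-target sites above 5% heteroplasmy.

Your most active pair may also be your least precise. Calculate its mean non-target C-to-T frequency relative to untreated cells. If there is a clear excess, put a hammerhead ribozyme between the stop codon and polyadenylation signal, or express both monomers through T2A. Either reduces expression, and together they can leave off-target editing at about background. Verify that the rRNA substitution remains frequent enough. Cloning both halves in one plasmid may require bacteria expressing the inhibitor DddIA.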